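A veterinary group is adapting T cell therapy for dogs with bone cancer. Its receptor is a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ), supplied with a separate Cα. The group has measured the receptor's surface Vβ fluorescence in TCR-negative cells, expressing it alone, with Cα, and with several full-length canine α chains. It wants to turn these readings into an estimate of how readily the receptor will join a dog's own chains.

Surface fluorescence consists of background plus scTCR that has found a partner. Call the reading alone B and the reading with Cα C. Intended assembly then contributes C − B.

Pairing with α depends on how much α is free. Without β, all of it is available, so nearly any α gives rescue. T cells contain β that captures α. The relevant reading, M, therefore requires scTCR, α and a nonparental full-length β that the Vβ stain does not recognize. Scaling gives (M − B)/(C − B), calculated for each α, with lower values preferred.

Supplied Cα competes too, but makes Vβ report correct and incorrect assemblies together. With all chains present, check instead that cognate multimer binding stays strong.

Binding itself can come from either the scTCR's Vα or a replacement. Remove the first source with a CDR3α point mutation that preserves expression with Cα but abolishes binding. Whatever intact parental α restores must then reflect replacement.

Rejection should follow only from mispairing that survives competition. The index is unvalidated and its use with canine chains is an extrapolation, so replicate it and check restored binding in primary dog T cells against mutant plus Cα.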